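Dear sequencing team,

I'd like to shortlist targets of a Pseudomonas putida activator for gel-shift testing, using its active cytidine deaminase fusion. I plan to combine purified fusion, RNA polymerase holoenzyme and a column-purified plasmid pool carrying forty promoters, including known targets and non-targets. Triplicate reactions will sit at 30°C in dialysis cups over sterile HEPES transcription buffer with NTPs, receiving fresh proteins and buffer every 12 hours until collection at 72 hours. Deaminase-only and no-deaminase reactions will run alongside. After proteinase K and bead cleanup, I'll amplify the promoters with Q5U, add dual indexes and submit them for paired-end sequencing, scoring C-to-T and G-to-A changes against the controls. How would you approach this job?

Deaminase recording is usually done in cells, so let's work out what changes in a dialysis cup. In cells, replication converts uracil into a permanent thymine, while repair erases some marks first. Here we have neither process. Uracils should simply accumulate, and Q5U can copy through them where an ordinary archaeal proofreading polymerase would stall. Scoring both C-to-T and G-to-A then captures both strands.

Most cytidine deaminases also need single-stranded DNA, which a bare duplex scarcely offers. But we have holoenzyme and NTPs to open promoters and transcribe them, and column-purified plasmid is normally largely supercoiled, which helps melting. Strong promoters could attract edits without activator binding, but the deaminase-only reaction in the same mixture estimates that background. The no-deaminase reaction covers spontaneous deamination and amplification errors.

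Next we have the 72-hour incubation. Proteins lose activity and NTPs run down, but both are replenished every 12 hours, while dialysis removes small by-products and sterile buffer limits microbial growth. Plasmids may gradually become nicked, and retained RNA may inhibit the deaminase. Those effects would mainly slow later editing without erasing earlier marks, and the known targets will show whether enough signal accumulated. Conversely, if prolonged exposure edits everything, the known non-targets will reveal the loss of discrimination.

Finally, some promoters may need an additional cellular factor or have few editable cytosines in the right place. That limits what we can conclude from a negative, but the aim is a shortlist, and gel shifts will test binding independently.

I would go ahead as planned, shortlisting promoters whose editing exceeds the controls and judging them against the known targets and non-targets. Some risk of missing true targets remains, but I am reasonably confident that the design suits its purpose and that its existing controls would expose a general failure.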